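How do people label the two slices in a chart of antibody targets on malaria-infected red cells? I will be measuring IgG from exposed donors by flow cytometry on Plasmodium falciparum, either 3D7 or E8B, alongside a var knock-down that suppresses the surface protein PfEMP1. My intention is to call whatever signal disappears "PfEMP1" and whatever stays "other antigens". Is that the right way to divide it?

You may need three slices. In both strains, with Kenyan and Papua New Guinean sera, deleting the PfEMP1 trafficking protein SBP1 leaves about half the binding that var knock-down does. Roughly a tenth to a fifth of the parental signal changes slices depending on your control.

Run a stage-matched SBP1 knockout of your strain too, particularly if your donors live elsewhere, where the gap needs confirming. Without one, choose 3D7 and treat intact knock-down cells with 10 µg/mL TPCK-treated trypsin in PBS for 15 minutes at 37 °C, then inhibit and wash. Include untreated cells, and treat some parental cells to confirm that their binding falls.

Stain with sera at 1:10, subtracting uninfected-cell fluorescence and then each preparation's malaria-naive mean. Let P be the untreated parent, K the untreated knock-down and T the added baseline. If T is lower than K, draw (P − K)/P as PfEMP1, T/P as other antigens and (K − T)/P as baseline-dependent. In the caption, give PfEMP1's share as (P − K)/P to (P − T)/P.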